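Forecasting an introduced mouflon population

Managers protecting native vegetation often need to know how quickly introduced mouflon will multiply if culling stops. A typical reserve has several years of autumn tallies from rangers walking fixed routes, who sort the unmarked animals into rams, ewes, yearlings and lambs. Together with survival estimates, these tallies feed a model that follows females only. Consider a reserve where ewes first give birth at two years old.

Lambs per ewe is unreliable here, even with yearlings listed separately, because rangers may mistake a variable, unknown fraction of yearlings of either sex for ewes. Applied only to breeders, it understates the increase.

Use a denominator that such errors leave intact: R = lambs / (ewes + every yearling). Then reconstruct it from the model's adult females, A, and yearling females, Y. Female lambs at that same census equal 0.5 × R × (A + 2Y). Counting the nonbreeding yearlings twice reverses the dilution by restoring the unmodeled males, provided the routes encounter both yearling sexes equally.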